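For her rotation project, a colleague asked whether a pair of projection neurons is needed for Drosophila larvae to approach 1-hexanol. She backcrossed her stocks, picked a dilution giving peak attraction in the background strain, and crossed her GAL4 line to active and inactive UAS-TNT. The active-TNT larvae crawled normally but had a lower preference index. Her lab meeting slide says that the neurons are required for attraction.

Most people would start with this same comparison, since the two groups seem to differ only in silencing. However, they also carry different TNT strains, and the active one may blunt attraction on its own. Backcrossing retains its insertion, crawling does not test smell, and a dose optimal for wild type can still expose the defect. Whether this happens with hexanol needs checking, as the evidence comes from a single odorant and assay.

For now, her slide should report only a genotype difference. She should cross both TNT lines to the background strain and pilot those larvae, plus driver with inactive TNT, over several concentrations. After fixing the lowest that attracts all three strongly and similarly, she should run all four genotypes together.

Following a two-way ANOVA on driver and TNT form, silenced larvae must fall below both active TNT alone and driver with inactive TNT. The specific effect is the active-minus-inactive difference with the driver, less that difference without it. An unrelated driver and a TNT-free test would strengthen a claim at that dose.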